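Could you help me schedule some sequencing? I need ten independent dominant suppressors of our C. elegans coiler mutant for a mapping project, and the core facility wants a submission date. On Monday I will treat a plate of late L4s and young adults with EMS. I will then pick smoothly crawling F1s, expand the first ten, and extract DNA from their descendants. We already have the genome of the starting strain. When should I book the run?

Book once you have ten lines that transmit suppression, and change Monday's treatment to L2 larvae. EMS damage can take several divisions to become a mutation. With older parents, that may happen in the F1 embryo, giving a smooth crawler whose germline apparently lacks the suppressor. You could end up sequencing descendants that never inherited it.

Hatch bleached eggs overnight without food, then feed them for about 16–24 hours at 20°C before treatment. If your coiler grows slowly, watch a spare plate for the first molt and treat after it.

Split the parents among many plates, check throughout laying, and single several candidates from each positive plate. Sibling clusters are usually small, but submit only one line per plate. Keep candidates whose F2 are about three-quarters suppressed, or entirely so. Then allow time for backcrossing and recovering homozygotes.

Expect most hits from adults to fail. The loss with L4s seems milder and rests on thin evidence. To check your own staging, divide transmitting candidates by fertile ones, and treat earlier if the fraction is low.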